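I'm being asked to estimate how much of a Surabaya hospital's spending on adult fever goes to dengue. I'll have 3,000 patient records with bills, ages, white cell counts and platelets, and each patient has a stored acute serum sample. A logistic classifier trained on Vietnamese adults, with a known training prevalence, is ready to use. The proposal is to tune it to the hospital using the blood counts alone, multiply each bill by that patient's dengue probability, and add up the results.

My total will inherit any error in those probabilities, so I need the hospital's dengue prevalence before I touch the bills. Tuning on blood counts by expectation-maximisation typically overstates prevalence by about a fifth of its real size, which would push too much spending onto dengue. Averaging untuned predictions is less biased, but I couldn't trust it for a single hospital.

So I'll ask for confirmed diagnoses from the sera. If all 3,000 can be tested, I can simply add up the cases' bills. Otherwise, I'll first try 400 consecutive patients, ignoring their scores, which gives prevalence π to about ±5 percentage points.

For each prediction p, I'll compute logit(q) = logit(p) + logit(π) − logit(t), with t the training prevalence and logit(x) = ln[x/(1 − x)]. The gain is known for whole-population prevalence, so my subset needs a check. I'll compare cross-validated deviance and calibration, leaving held-out patients out of π, and keep q only if deviance improves. If calibration stays poor, I'll try refitting the intercept and slope on logit(p). Then I'll weight the bills with the probabilities that hold up best.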